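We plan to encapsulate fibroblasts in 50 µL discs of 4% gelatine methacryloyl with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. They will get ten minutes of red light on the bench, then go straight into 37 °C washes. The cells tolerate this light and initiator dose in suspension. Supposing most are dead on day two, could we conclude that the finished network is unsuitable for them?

Light damage is the usual suspect, but your cells tolerate that dose with the initiator present. I would look instead at the interval when they share a solid gel with its unreacted ingredients. A liquid can set long before its building blocks are used up, and toxic leftovers keep acting until they diffuse away. After your cure, most of the DMA may still be free, and you warm the cells in its presence. You could end up rejecting a good network for injury done while making it.

DMA is far more toxic warm than cold, probably because cold slows uptake, so hurrying into warm washes isn't enough. Cure at 4 °C in chilled moulds, wash twice for ten minutes in 3 mL of 4 °C medium per disc, and replace the medium before incubating. Check that a cell-free disc survives an hour at 37 °C, since cold setting can mimic crosslinking. Prior chilling also stiffens some of these gels, so keep its duration constant and measure stiffness before judging the network by the new discs.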